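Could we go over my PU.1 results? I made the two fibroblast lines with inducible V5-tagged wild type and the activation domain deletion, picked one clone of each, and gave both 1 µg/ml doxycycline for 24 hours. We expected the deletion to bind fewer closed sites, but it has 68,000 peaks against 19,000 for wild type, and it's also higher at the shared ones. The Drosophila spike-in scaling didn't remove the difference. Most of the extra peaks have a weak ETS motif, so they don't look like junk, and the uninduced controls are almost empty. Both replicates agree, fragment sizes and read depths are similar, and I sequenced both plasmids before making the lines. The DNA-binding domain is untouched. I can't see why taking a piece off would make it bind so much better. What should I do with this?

The deletion clone most likely contains much more PU.1. Activation domains often promote turnover, so removing one can stabilise the protein, and single clones can differ greatly in induction anyway. Extra protein would raise shared peaks and fill weak ETS sites. Spike-in scaling doesn't correct for that, and replicates of one clone share its quirks.

1. Run a V5 blot on both lines at 24 hours, using serial dilutions and equal cell numbers. Add V5 staining or flow cytometry, because a partly silenced wild-type clone would also give weaker ChIP.
2. Measure transgene RNA. More RNA suggests a clone effect, while similar RNA with more protein suggests stabilisation, which a cycloheximide chase can confirm.
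3. Titrate dox separately in each line, from about 10 to 1,000 ng/ml, and find doses giving matched nuclear protein in similar fractions of cells. Those doses may be far apart. Try ChIP-qPCR at a few shared and deletion-only sites before sequencing again.
4. Repeat with two or three clones per construct, or with pools. If dox alone won't match them, sort on a fused fluorescent tag.

If the gain survives matching, check tag accessibility with an antibody against a retained part of PU.1 before treating it as real biology. Even then, more peaks needn't mean better binding, since a factor that loses coactivator contacts may spread over many weak sites. To check, compare signal separately at sites that are rich and poor in p300 before induction.

Meanwhile, split your existing peaks by accessibility in uninduced fibroblasts. The deletion could bind more overall yet still be relatively poor at closed sites, so your hypothesis remains open.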